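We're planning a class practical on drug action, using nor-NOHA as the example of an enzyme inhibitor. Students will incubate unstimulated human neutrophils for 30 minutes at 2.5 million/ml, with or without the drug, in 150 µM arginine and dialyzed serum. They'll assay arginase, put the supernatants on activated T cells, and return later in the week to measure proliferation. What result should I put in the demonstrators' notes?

Look at how little time the drug's target gets. Blocking an enzyme changes an outcome only if the enzyme would otherwise have done enough to matter. When its job is to wear down a supply, a brief incubation leaves that supply nearly intact, and the outcome belongs to whatever else acts sooner.

In your tubes, arginine will hardly have fallen, and you can't rely on transferred arginase to finish the job in the T cell wells. What does arrive within minutes is a small, still unidentified stimulant from the neutrophils. Students would probably see both arms above control, and conclude that the drug doesn't work, or that the arginase they detected encourages division.

For this protocol, write "enhanced proliferation, with little or no drug effect". A severalfold rise is plausible, though its size may depend on the dialyzed serum. The direction follows conditioning time: stimulation through 24 hours, then arginase-dependent suppression at about 48 to 72. To show the drug working, start cultures three days before class at the same density, with and without 1 mM nor-NOHA throughout. Rehearse it once, with a drug-only control. The untreated 72-hour supernatant should stop division, and the treated one should lift it well above the activated control.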